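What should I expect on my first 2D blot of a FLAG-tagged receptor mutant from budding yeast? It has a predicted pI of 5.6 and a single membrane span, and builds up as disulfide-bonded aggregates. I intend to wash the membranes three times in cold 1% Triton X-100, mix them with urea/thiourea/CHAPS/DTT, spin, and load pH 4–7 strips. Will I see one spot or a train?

The pattern depends first on what reaches the strip, and your washes take the membrane away from a protein that is both anchored and misfolded. Such material tends to gather into larger particles, probably because the bare anchors bind one another.

For yeast aggregates of this kind, Triton can turn material that focusing buffer would have dissolved into material that resists it. Expect faint spots or none, with most of the FLAG signal in the final pellet. It would be easy to mistake that for poor expression.

Replace the three washes with one detergent-free rinse, or omit them. Suspend the drained membranes directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. CHAPS is fine in this mixture, and DTT is essential. Nearly all the receptor should then stay in solution through 45 minutes at 16,000 × g, so judge the spot pattern from that supernatant.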